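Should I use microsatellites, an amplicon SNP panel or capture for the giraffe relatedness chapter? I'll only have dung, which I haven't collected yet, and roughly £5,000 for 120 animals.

I'd use microsatellites, unless you can borrow a SNP panel validated for your giraffe species. Published markers exist, and about £42 per animal leaves little for developing a panel. Capture would probably exceed your budget.

The catch is resolution. Around 15 to 20 variable loci should support parentage and average relatedness comparisons between groups, but won't reliably distinguish half siblings from unrelated pairs.

1. Pilot about 25 published loci on 15 to 20 samples, favouring products under 200 bp, and combine the best into three multiplexes. Simulate relationships in COLONY or the R package related to check your power, updating the allele frequencies as samples accumulate.

2. Collect from animals you see defecate, photographing their coats and noting sex, age and suckling calves. Known mother and calf pairs provide a valuable error check. Start collection, export and import permits now.

3. Take host cells off the surface at collection, since freezing pellets to shave later can lose many loci. If you'll have a freezer, shake a fresh pellet in your kit's lysis buffer without breaking it, remove it, freeze the wash promptly and extract within a month. This can beat swabbing for SNP calls, but may not carry over to giraffe microsatellites, so compare both in your pilot. Otherwise, swab the surface of fresh pellets into Longmire's buffer. Either way, keep a few whole pellets in 95% ethanol as backup. Budget for about 150 extractions to cover failures.

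4. Run each sample in triplicate with negative controls, accepting heterozygotes seen twice and homozygotes seen three times. Drop poor extracts after the first multiplex to save money.

5. Allow roughly £900 for collection supplies and extraction, £800 for labelled primers and the pilot, £2,700 for PCR and fragment analysis, and £600 for repeats. This assumes your own labour and about £2 per reaction, so get a facility quote first.

An amplicon panel of 200 to 400 SNPs becomes the better choice if a collaborator can supply primers, or if your chapter depends on identifying half siblings. In that case, seek shared funding and allow several months for optimisation, since primers alone can cost £2,000 or more. Capture is worthwhile only if you need distant relationships or genomic inbreeding estimates and can raise substantially more. Keep spare extract frozen so that either remains possible later.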